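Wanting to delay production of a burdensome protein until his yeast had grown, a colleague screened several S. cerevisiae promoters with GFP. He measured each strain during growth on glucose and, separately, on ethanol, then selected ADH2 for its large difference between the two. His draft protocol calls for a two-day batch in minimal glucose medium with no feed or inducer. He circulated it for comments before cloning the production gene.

Taken at face value, this screen could overstate expression at harvest by more than an order of magnitude. ADH2 is strong in cells grown on ethanol but can remain feeble in cells that reach ethanol by exhausting their glucose. SSA1 and HXT7 do rise across this shift, peaking at roughly two days and one day respectively. His schedule therefore favours SSA1, although it has little evidence behind it beyond fluorescence.

He should repeat the screen as a time course in buffered production medium, with matched integrations, a TEF1 benchmark and a GFP-free reference. He should track glucose and ethanol, and read 5,000 to 10,000 fresh cells early, at four-hour intervals around the shift, and on to harvest. Mean fluorescence and scatter give N = FL / sqrt(FSC × SSC), and the percentage above the reference is 100 × (N / Nref − 1).

The two promoters best combining low early and high late signal should then drive his real gene. He must compare titre, growth and early leakiness, since a burdensome protein may trigger stress-responsive SSA1.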